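A microbiologist would naturally assume that cohesive cells sink out of suspension. Yet they must first collide and form large clumps. Cells that never manage this may still cling together once spun into a pellet.

Similarly, a bacterium showing no phage plaques looks like a non-host. But plaques require infection to spread repeatedly through agar, and the phage may reproduce in liquid culture. Both negatives may reflect only a failed additional step.

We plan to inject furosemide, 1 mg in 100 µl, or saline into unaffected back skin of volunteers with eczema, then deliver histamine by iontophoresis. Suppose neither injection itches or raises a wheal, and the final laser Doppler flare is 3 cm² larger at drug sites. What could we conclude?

Here too, the evidence of inactivity demands more than the activity itself. Itch and wheal, like clumps and plaques, can fail to appear while the underlying change, here vasodilation, goes ahead. Apparent sensitisation might therefore be the drug's own flare.

In healthy forearms, saline can give about 3 cm², with this dose adding 3–4 cm² despite no itch or wheal. Findings elsewhere are inconsistent, and these sizes can't be assumed in eczema, so test before concluding.

1. Give both injections without histamine.
2. Scan beforehand and every minute through the usual readout time.
3. Subtract the resulting drug–saline difference from that found with histamine.
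4. Treat any remainder cautiously, since overlapping areas needn't sum.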